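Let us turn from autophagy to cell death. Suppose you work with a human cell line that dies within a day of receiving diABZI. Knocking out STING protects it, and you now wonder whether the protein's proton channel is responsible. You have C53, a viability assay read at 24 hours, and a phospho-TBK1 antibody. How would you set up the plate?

The standard answer is to add both drugs together, but rescue would be ambiguous. C53 can stall STING in puncta before the Golgi, with TBK1 still active, so survival, like lost LC3 lipidation, might reflect failed transport. Give agonist first, find peak Golgi arrival by microscopy, and add C53 then, before LC3 puncta develop. Leave it on until you read viability. Addition at two hours may still prevent death, but is too late for testing lipidation. Laboratories disagree about the stalling, so image both schedules yourselves, verifying Golgi entry and exit after delayed dosing.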